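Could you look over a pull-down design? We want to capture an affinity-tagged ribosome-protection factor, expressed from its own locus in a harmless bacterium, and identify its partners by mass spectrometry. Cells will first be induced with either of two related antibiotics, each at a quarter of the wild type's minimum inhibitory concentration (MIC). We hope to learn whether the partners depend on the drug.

Before booking the instrument, run replicate twofold MIC series with both drugs on wild-type, tagged and deletion strains. Tagging can lower one MIC eightfold while sparing an analogue's. Should that happen here, one treatment would be twice your strain's MIC.

Calculate wild-type/tagged for resistance lost and tagged/deletion for resistance kept. Where the strain falls between its controls, check its transcript induction against wild type at several subinhibitory doses, since protection doesn't guarantee a native response. Try redesigning if induction differs or protection nearly vanishes. Otherwise, attempt the pull-downs with this bait, titrating each drug in the tagged strain.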